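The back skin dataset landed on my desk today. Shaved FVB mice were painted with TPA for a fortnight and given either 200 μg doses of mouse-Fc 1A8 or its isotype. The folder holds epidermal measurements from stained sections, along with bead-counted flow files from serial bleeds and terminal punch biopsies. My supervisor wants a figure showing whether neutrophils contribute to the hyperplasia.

Mice cleared of neutrophils by this antibody can end up with surplus monocytes in both circulation and skin. An empty neutrophil gate therefore won't justify the figure, because monocytes could be maintaining or altering the hyperplasia. That influence is unproven, and I have no dependable size for the rise, so I'll start with our files.

I'll regate live CD45+ CD11b+ cells, ignoring the blocked Ly6G channel. Monocytes are the CD115-positive blood cells and Ly6C-high biopsy cells. Neutrophils are Ly6C-intermediate, lacking Siglec-F and, in blood, CD115. The beads give me numbers per microliter and per punch, avoiding percentages inflated by neutrophil loss. Then I'll plot treated-to-isotype ratios with confidence intervals for every sampling time.

Sustained depletion with monocyte ratios tightly around one lets me proceed. If monocytes are up, I'll request a repeat with rat 1A8 and matched inflamed controls before drawing conclusions. That weaker antibody must prove that it substantially lowers skin neutrophils while leaving monocytes alone. Otherwise we'll need a genetic approach, validated likewise.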